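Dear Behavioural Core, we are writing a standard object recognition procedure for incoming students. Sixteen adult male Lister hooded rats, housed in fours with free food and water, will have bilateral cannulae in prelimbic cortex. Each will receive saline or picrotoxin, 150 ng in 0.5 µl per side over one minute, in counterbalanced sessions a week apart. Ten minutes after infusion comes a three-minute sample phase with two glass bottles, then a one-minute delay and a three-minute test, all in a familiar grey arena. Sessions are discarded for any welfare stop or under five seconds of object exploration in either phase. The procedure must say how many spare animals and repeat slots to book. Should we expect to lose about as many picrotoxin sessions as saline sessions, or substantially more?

Extra losses would require picrotoxin either to trigger welfare stops or to push exploration below five seconds. Mild prefrontal disinhibition tends to leave rats active, or more active than usual, whereas strong or spreading disinhibition can cause behavioural arrest and seizures. The issue is where this infusion falls.

The dose is 300 ng in total, about 1 µg/kg for an assumed 300 g rat, far below systemic convulsant doses of milligrams per kilogram. Locally, the solution is about 0.5 mM before dilution in tissue, enough to reduce inhibition. However, the volume is small, and prelimbic cortex is less prone to seizures than the amygdala or piriform cortex. Spread towards motor cortex is possible with a poor placement, but this is ordinarily a subconvulsive dose at this site. Each rat receives it once, barring repeats, so kindling is not a persuasive concern.

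Impaired attention or extra locomotion could draw rats away from the objects. Yet Lister hooded rats typically explore objects for tens of seconds in three minutes, so even a halving would usually clear the threshold. The familiar arena reduces freezing, and the task does not depend on appetite. Picrotoxin might weaken the preference for novelty, but a rat that explores both objects equally still supplies a valid session.

The remaining losses come mainly from blocked cannulae, loosened implants and occasional uninterested animals. These should affect both treatments alike, and counterbalancing distributes any decline in interest during the second week.

The procedure should therefore anticipate about as many lost picrotoxin sessions as saline sessions, probably none or one of the sixteen in each condition. Confidence is fairly high that there will be no substantial excess, though lower for the exact counts. A reasonable planning allowance is two spare rats and four repeat slots, shared between treatments.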